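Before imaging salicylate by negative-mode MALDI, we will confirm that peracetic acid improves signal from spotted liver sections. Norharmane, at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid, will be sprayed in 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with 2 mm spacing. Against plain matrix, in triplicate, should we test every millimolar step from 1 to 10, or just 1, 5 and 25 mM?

The shorter series takes large strides through a variable that helps at first and harms later. Such designs fail when all the useful settings lie between two tested ones. This additive makes that easy: 1 mM achieves little, the benefit sits near 5 mM, and 10 mM already depresses signal, probably partly through uneven crystallisation. A tenfold series starting at 1 mM would wrongly dismiss it.

Your series, however, lands on 5 mM, and your tissue, analyte and spray recipe are those for which that concentration works. You are seeking confirmation of a gain, so the exact position of the maximum is immaterial. Run 1, 5 and 25 mM with the planned control, and expect the middle level to give roughly three times the plain signal.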